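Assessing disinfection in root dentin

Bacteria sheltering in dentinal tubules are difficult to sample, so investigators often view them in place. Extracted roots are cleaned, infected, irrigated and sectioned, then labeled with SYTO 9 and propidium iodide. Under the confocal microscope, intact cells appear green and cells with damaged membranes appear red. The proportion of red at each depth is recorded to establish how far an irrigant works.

Such images record dye wherever it lodges, including in the tooth. Sodium hypochlorite, above all in combination with EDTA, erodes dentin and can produce redness that diminishes away from the canal even when no bacteria are present. The red proportion may therefore overestimate killing.

Prepare specimens without hypochlorite, using saline and brief EDTA. Where hypochlorite is the irrigant under test, treat and image uninfected roots identically to reveal the background, which saline controls miss. Documentation of the effect is sparse and no standard correction exists, so each laboratory must measure its own.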